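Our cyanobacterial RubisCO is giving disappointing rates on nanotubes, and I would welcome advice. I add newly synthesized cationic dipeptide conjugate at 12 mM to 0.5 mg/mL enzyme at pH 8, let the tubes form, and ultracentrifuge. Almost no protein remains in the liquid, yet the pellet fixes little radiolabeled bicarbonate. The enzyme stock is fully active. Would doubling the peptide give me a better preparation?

Forming tubes around the enzyme is the customary route, but it bathes RubisCO in potentially inhibitory monomer. Your capture is already nearly complete, so extra peptide could make matters worse.

RubisCO can attach to mature tubes with little harm. Sonicate your 12 mM peptide briefly without enzyme and leave it on the bench for three days. Spin for an hour at 400,000 g and 4 °C, pour off the residual monomer, and resuspend in fresh buffer. Add RubisCO only now, allow 16–20 hours at 4 °C, and harvest. Assay this beside your current preparation to confirm the gain.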